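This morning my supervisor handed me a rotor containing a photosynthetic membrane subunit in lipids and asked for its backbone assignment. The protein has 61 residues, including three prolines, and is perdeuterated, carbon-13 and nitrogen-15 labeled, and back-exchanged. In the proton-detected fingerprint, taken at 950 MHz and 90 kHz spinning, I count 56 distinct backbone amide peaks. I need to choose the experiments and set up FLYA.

My first question is whether an amide peak will reliably tell me which carbons go together. That can fail in proteins near 30 kDa, where amides overlap and many carbon shifts look alike. There I would budget for an additional 4D or nitrogen-linking pair. Here I have 61 residues and a distinct peak for almost every amide I could expect, so that ambiguity is absent and the ordinary six spectra should do.

I will begin with (H)CANH and use short tests to set the scan counts for (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH. Together they supply the CA, CO and CB shifts of each residue and the one before it.

The peak lists will go into ten FLYA runs, each with a population of 50 and 15,000 iterations, allowing 0.07 ppm for protons and 0.4 ppm for heteronuclei. I will keep shifts with at least 80% agreement, walk through the connected stretches by eye and finish any loose ends by hand. I am booking time for those six.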